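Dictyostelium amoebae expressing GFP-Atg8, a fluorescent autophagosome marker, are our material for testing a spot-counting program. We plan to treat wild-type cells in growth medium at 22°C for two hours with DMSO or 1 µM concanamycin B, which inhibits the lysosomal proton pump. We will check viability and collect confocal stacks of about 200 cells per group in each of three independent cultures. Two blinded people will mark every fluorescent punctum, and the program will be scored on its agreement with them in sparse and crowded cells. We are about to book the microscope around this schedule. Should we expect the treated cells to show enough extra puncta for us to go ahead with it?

Growing Dictyostelium cells have modest basal autophagy, so my first question is whether two hours allows enough material to accumulate. If a cell shows one or two puncta, each visible for five to ten minutes, it makes roughly ten an hour. Blocking acidification slows degradation and preserves GFP fluorescence that acid would quench. Even if only a quarter of those twenty structures stayed visible, there would be about five extra per cell. These are rough figures, but they leave a useful margin.

Next I consider whether the drug will act in time. Amoebae in rich medium can be rather insensitive to inhibitors, but concanamycins inhibit the pump at nanomolar concentrations, so 1 µM gives a large excess. Endosomal traffic runs over tens of minutes, comfortably within the treatment. Two hours is also only about a quarter of a generation, so growth differences should barely affect counts, and the viability check covers toxicity.

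Accumulating structures could merge into fewer, larger bodies, or crowd below the optical resolution. A cell ten micrometres across holds around 500 cubic micrometres, and ten puncta a micrometre wide occupy about one percent of that, so chance overlap is minor. Real fusion could trim the increase, but the people and the program will see identical stacks. Their agreement remains meaningful whether a spot is an autophagosome, an autolysosome or an aggregate.

Finally, I compare the likely increase with the noise. With a standard deviation of three puncta per cell, 200 cells give a standard error near 0.2 per culture. Variation between cultures will probably be larger, but should not hide several extra spots. And among roughly 1,200 cells, even the most crowded tenth supplies 120 examples, so the test does not depend on a particular fold change.

I am fairly confident that the treated cells will show enough extra puncta, and more confident still that the images will cover a useful range for scoring the program. Book the microscope as planned.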